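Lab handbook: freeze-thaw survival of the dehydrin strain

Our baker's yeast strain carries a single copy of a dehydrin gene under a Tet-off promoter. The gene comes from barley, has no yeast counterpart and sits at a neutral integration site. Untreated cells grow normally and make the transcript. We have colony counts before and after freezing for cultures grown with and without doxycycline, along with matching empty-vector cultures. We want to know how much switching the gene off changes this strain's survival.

Use the ordinary comparison with and without doxycycline. It can understate a gene's role when a regulatable promoter replaces the native one, because untreated cells may already have lost some normal function. That case calls for wild type and a native-promoter add-back. Here the gene is foreign to yeast, so no native regulation or allele was lost, and there is nothing to restore.

1. Divide each culture's count after freezing by its count before freezing, allowing for dilution. This removes differences in starting density.
2. Confirm that doxycycline lowered the transcript, since failed repression would make an unchanged survival rate uninformative.
3. Divide treated survival by untreated survival. This ratio directly answers the question about switching the gene off.
4. If doxycycline alters survival in the empty-vector strain, divide by that strain's corresponding ratio, so that drug effects are not credited to the dehydrin.
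5. Report the result with a confidence interval across independent cultures, because replicate plates from one culture do not capture biological variation.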